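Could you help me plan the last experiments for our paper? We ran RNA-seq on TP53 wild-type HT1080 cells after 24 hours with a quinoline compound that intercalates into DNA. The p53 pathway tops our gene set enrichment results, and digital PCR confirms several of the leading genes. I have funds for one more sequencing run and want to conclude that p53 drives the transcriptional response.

Spend that run on matched wild-type and p53-knockout cells. An intercalator that displaces histones can induce p53 targets without p53, and digital PCR would faithfully confirm those same transcripts whatever caused them to rise.

First, pool knockout clones and blot for p53 after treatment, because untreated cells contain too little for a convincing negative. Choose your concentration from a closely spaced pilot series, since induction can fall again at higher doses.

Next, give both genotypes vehicle, your compound, bleomycin or CBL0137. Bleomycin damages DNA while sparing nucleosomes, so it shows what p53 dependence looks like. CBL0137 provides the chromatin-damage comparison. Measure ethynyl uridine incorporation to catch global transcription changes.

Then compare each target's fold change and absolute increase per cell between genotypes. Credit p53 where knockout removes induction. Where induction survives, report an independent component and test whether the histone chaperone FACT moves into the chromatin pellet, with comet assays alongside.

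The transcriptome evidence for this effect rests on one compound, and other groups' findings are mixed, so test it with yours.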